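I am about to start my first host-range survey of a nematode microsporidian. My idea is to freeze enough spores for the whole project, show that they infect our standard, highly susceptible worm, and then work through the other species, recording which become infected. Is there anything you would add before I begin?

Yes, add the least susceptible host known for your parasite, and use never-frozen spores. Your standard worm can pass a batch that misses a real host. This happens with Nematocida ausubeli after a month at −80°C: essentially every Caenorhabditis elegans becomes infected, while barely susceptible Oscheius tipulae can escape entirely. Don't assume your pair is exempt.

Keep infected cultures going, plate spores within two hours of extraction, and dose every species equally. Call a species uninfected under your conditions only when that same fresh preparation infects both control hosts.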